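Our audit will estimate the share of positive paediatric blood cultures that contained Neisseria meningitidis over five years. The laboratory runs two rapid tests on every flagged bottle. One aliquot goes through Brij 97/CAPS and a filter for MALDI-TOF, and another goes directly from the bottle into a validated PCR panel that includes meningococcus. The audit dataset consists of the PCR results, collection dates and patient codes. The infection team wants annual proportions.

Calculate the proportions as usual, dividing meningococcal episodes by all positive-culture episodes each year and giving exact binomial intervals.

Undercounting is a concern when identification follows Brij 97/CAPS at pH 11.7 and filtration, which reportedly lyses and loses meningococci and even thick-walled Cutibacterium acnes. Findings vary between laboratories, so anyone relying on those spectra should check each target species against a saline-treated control. Our counts come from PCR on untreated broth, where that loss cannot occur. The audit needs neither a correction nor a buffer experiment.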